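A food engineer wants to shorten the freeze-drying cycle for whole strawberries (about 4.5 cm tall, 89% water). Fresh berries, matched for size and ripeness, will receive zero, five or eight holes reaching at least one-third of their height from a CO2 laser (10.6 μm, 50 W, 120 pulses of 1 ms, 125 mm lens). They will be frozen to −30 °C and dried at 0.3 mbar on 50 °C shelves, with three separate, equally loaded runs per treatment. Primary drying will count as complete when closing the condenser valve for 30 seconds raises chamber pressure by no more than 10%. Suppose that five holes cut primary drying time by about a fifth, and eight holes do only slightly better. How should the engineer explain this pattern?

During primary drying, vapour must travel from the ice front through the dried flesh and out across the skin. A strawberry's waxy skin is a substantial barrier, so holes should help by bypassing it and opening channels into the interior.

Could the laser char and seal those channels, limiting the benefit? Each hole receives about 6 J, roughly enough to vaporise 2 mg of water. In tissue that is 89% water, much of this energy goes into boiling and ejecting material, leaving only a thin heat-damaged lining. Sealed holes would also do little for drying, whereas five holes cut the time by a fifth with matched fruit, equal loads and the same endpoint. The channels are evidently passing vapour.

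Diminishing returns are expected even from fully open holes. The first few provide an easy exit where there was none, while later ones increasingly drain tissue that is already served. Vapour must still cross dried flesh to reach a channel, and heat must still reach the ice from the shelves. Extra holes do little to speed either step.

The engineer should therefore explain that five holes remove much of the skin's resistance to vapour escape, after which heat transfer and transport within the fruit increasingly set the pace. Five holes capture most of the gain seen under these conditions, and eight are worthwhile only if their small advantage exceeds run-to-run variation and repays the extra laser time.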